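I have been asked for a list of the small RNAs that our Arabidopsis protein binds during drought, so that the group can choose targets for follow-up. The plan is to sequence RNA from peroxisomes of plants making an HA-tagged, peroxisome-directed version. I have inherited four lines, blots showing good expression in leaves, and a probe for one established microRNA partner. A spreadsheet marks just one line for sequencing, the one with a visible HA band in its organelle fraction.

My list will only mean something if I use lines that really deliver RNA, and that spreadsheet cannot tell me which do. HA-tagged carriers can bring in plenty of cargo and still be nearly undetectable in peroxisomes, despite strong leaf expression. Reprobing with an antibody against the protein may be just as disappointing. All four lines stay in play until I have looked at the known microRNA.

I need a matched line without the targeting signal, and I will confirm that the others have it exposed at the extreme C-terminus. If we have an antibody, I want an untagged version too. If not, any new construct gets a minimal tag.

I will purify targeted and control peroxisomes together, from about 20 grams of fresh, never frozen, leaves per sample, saving RNA and protein. The fusion gets its own blot, with more peroxisomal protein than the hydroxypyruvate reductase blot. I will pick the amount by loading series and state the difference.

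A line qualifies for sequencing if the microRNA turns up in its peroxisomes, and not the control's, across biological replicates. I also need that RNA in both total extracts and similar marker recovery, including under drought. A faint fusion band disqualifies nothing. With neither cargo nor protein, I will call import unproven and ask whether the C-terminus is buried.

Then I can sequence both sets and list the RNAs that depend on targeting. I will compare them with an immunoprecipitate of the identically tagged, untargeted protein. RNAs found only in peroxisomes may be real, probably having built up there over time, but I need immunoblots or mass spectrometry to check for other carriers.

The group should know that my list will miss RNAs that decay inside, and that counts indicate neither affinity nor the fraction of protein imported. Experience with this approach is slight, which is why I am testing our fusion first.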